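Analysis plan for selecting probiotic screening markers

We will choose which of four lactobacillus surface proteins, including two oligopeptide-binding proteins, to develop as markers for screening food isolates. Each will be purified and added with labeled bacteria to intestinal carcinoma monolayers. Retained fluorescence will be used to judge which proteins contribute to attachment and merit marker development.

Ranking full-length proteins by inhibition could discard a real adhesin. One Lactobacillus plantarum oligopeptide-binding protein couples bacteria to carcinoma cells, elevating adhesion approximately ten- to thirtyfold at 10 µg/ml. Truncation eliminates this, although inhibition is incomplete and sometimes absent.

We will therefore measure binding to each partner first. Candidates that bind bacteria or increase attachment will be scored using fragments verified to bind only host cells, alongside full-length protein and albumin at 10 µg/ml each. Flat results will trigger testing on another line. Adhesins might share sites, so inhibitory candidates will advance after confirmation by deletion and complementation.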